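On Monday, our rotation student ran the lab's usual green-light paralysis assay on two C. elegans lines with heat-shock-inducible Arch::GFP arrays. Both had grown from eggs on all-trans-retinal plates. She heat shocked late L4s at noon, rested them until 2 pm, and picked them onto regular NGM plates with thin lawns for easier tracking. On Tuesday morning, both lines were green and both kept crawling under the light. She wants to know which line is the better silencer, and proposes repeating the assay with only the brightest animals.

The 2 pm transfer is the step to change. Arch needs retinal to respond to light, and two hours after induction there was hardly any Arch to bind it. Free retinal probably fell too low by about 8 pm, while the protein would not have been fully effective until around midnight. Both lines would be expected to fail on this schedule, however good they are. Brighter animals would simply contain more unloaded protein.

She can check this on Tuesday by feeding the worms retinal from noon, 24 hours after induction, and retesting at 3 pm or later. If they now stop, missing cofactor is the likely explanation. She should allow the full 3 hours, because only about half may respond at 90 minutes.

She should then compare the lines as follows.

1. Prepare the thin lawns from bacteria containing 500 µM all-trans-retinal.
2. Give late L4s 30 minutes at 37°C, and recover them on those lawns in the dark at 20°C.
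3. For each line, run never-supplemented worms and worms on Monday's schedule beside the continuously fed group. The first two should look much the same.
4. Score both lines at the same time, 12–24 hours after induction. Only a minority will still respond by the third day.
5. Calculate intensity as power divided by lit area, and step through a series at 550 nm. As a guide, 2–5 mW/mm² stops about half of loaded worms and 11–16 mW/mm² stops almost all. Rank the lines by their curves under continuous feeding.
6. If tracking requires regular plates, postpone the move until 24 hours, when loaded Arch should last a further day. A move between 3 and 24 hours needs its own pilot.

These timings are not firmly established, and the loss of retinal is deduced from behavior. Mosaic arrays also vary between animals, so she should repeat the comparison before discarding either line.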